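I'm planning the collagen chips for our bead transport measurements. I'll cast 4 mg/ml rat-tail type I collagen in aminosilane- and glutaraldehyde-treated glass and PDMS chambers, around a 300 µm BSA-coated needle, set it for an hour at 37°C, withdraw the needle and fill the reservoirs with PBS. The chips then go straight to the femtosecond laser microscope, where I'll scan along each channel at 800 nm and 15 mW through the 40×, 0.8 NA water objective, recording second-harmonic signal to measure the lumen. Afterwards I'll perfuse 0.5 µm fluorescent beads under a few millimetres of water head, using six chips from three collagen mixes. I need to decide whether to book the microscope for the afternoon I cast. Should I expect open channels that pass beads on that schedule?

An hour at 37°C should be enough for neutralized collagen at 4 mg/ml to set firmly around a 300 µm needle. The risky moment is withdrawal, when the gel could follow the needle or peel from the chamber. Your surfaces address both possibilities, because BSA reduces sticking to the needle while the aminosilane and glutaraldehyde anchor the collagen to the walls. There are no cells to contract the gel, and PBS keeps it near the pH and salt concentration at which it set, so I see little to gain by waiting overnight.

The channels will have been scanned by the time they see beads, so we should consider whether imaging could change them. A femtosecond focus can damage collagen or make bubbles. Assuming the usual repetition rate of about 80 MHz, though, 15 mW is only about 0.2 nJ per pulse. At 0.8 NA with a moving beam, that is an ordinary imaging exposure. Water and collagen absorb very little at 800 nm, you have added no photosensitizer, and the fluorescent beads arrive afterwards. I would expect the lumen you measure to be the lumen you perfuse.

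As for flow, the beads are six hundred times narrower than the channel, so a few sticking to the wall will not block it. Three millimetres of water gives about 30 Pa. If the channel is a centimetre long, that predicts a mean speed near 8 mm per second, slowing as the reservoirs level, and a wall shear stress of roughly 0.2 Pa. That should carry beads readily while being gentle on an anchored gel. You might lose an individual chip to a crooked pull or trapped air, but six chips from three mixes gives you reasonable cover, and neither mishap would argue for a different day.

Yes, I would expect open channels that pass beads, and I am fairly confident of it. Book the microscope for the afternoon you cast and go ahead as planned.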